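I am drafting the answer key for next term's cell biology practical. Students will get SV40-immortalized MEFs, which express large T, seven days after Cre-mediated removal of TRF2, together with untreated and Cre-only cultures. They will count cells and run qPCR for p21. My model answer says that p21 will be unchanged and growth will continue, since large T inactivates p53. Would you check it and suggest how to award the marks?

Please reverse that answer, or you will penalize correct work. These cells strongly induce Cdkn1a (p21) after TRF2 loss, their p53 target set rises, and they stop proliferating, all with large T present.

Add Mdm2 and Gdf15 primers to the kit and rehearse with the class's cell stock. Confirm deletion on day seven, then measure all three transcripts in triplicate against the untreated and Cre-only cultures. If your stock shows no joint rise despite good deletion, run the p53 exercise in primary MEFs.

Otherwise, the key should read: "TRF2 loss induces p53 target genes and halts proliferation despite large T, so this line cannot be treated as p53-null."

Out of ten marks, give four for identifying the joint rise relative to both controls, two for the halt in growth, and three for concluding that immortalization does not guarantee silent targets. Give the last to students who avoid claiming that p53 is fully functional. Award no interpretation marks for "p21 was flat because of large T", and have those students recheck their deletion and PCR controls.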